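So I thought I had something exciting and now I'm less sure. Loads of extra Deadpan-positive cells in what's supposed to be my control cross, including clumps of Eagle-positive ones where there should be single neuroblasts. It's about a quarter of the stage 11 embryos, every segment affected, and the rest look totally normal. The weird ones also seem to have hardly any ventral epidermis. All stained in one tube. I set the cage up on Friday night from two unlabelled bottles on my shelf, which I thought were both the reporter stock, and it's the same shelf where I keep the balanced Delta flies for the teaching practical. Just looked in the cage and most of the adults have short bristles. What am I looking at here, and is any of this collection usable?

You're almost certainly looking at Delta homozygotes. Without Delta, lateral inhibition fails and cells that should make ventral epidermis become neuroblasts, giving you those clumps. The short bristles will be Stubble, probably on TM3, and a quarter is what you'd expect from Delta/balancer flies mating with each other. The normal embryos in the same tube rule out a staining problem.

Probably both bottles were Delta, or one was and its already mated females laid most of the eggs. Check each bottle for Stubble and for thickened wing veins that spread into deltas at the margin. The veins are the better test if your reporter stock also carries Stubble.

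Don't use this collection as your control. Most of the normal-looking embryos will be Delta heterozygotes or balancer homozygotes, and may have no reporter at all. Keep the slides for the teaching practical, though, as they should make a lovely demonstration.

Set up a clean cage from a labelled reporter stock, checking a few embryos for reporter expression, and give it about two days to lay well. Get a fresh copy if there's any chance of mixing, since picking out long-bristled flies won't guarantee their genotype or their mates'. If you crossed anything else from those two bottles, check that too.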